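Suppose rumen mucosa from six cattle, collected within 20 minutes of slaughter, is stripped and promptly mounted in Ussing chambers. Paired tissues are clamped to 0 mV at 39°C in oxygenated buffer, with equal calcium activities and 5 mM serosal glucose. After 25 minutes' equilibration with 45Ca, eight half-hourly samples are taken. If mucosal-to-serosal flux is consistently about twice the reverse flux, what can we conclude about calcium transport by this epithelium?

With equal calcium activities and no transepithelial voltage, passive diffusion should give a flux ratio of one. The question is whether an artefact could raise that to two.

Deterioration is one candidate, since the tissue faces slaughter, stripping and about four hours in the chamber. However, a leak adds equally to both directions. With illustrative fluxes of 10 and 5 nmol per square centimetre per hour, an added leak of 20 would give 30 and 25, reducing the ratio to 1.2. Dead tissue would likewise lose its asymmetry. Rumen epithelium is also robust enough to function for hours when promptly mounted and oxygenated. Assuming 10 mL per side, the glucose supply is 50 μmol, against consumption of very roughly a few micromoles per hour, so exhaustion is unlikely.

Tracer kinetics are the other consideration. At about 1 mM calcium, each bath holds roughly 10 μmol, whereas a few square centimetres of tissue would transfer around 0.1 μmol in four hours. Donor depletion and tracer backflux are therefore of the order of one percent. Calcium binding within this multilayered epithelium could make 25 minutes too short for full isotopic equilibration, depressing the earliest flux estimates. But that lag affects both directions and fades with time, so it would not explain a twofold difference sustained through the later samples. A small clamp error is also insufficient, since a twofold ratio for a divalent ion requires about 9 mV.

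The result supports active net calcium absorption by isolated bovine rumen epithelium, with net flux about equal to the reverse flux, or half the mucosal-to-serosal flux. This implies an energy-dependent transcellular component, whether driven directly by ATP or through coupled ion gradients. It does not identify the transporters or establish the rumen's share of calcium absorption in the living animal.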